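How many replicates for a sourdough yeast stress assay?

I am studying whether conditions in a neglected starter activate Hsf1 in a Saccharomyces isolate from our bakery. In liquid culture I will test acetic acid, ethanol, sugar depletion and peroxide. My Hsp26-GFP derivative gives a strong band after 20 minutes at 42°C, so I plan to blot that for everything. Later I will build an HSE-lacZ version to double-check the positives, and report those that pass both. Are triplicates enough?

Triplicates are a sensible start, but build the lacZ strain now and drop the rule about passing both. Replication cannot rescue a reporter that is blind to your treatment. Hsp26-GFP can respond well to heat and starvation yet hardly respond to peroxide. HSE-lacZ can respond to heat and peroxide yet report starvation poorly. You could throw away two real responses.

Put both reporters, and ideally Btn2-GFP, into separate derivatives of your isolate. Work at OD600 0.2-0.8, because Hsp26 is already high in stationary cells. Try every strain with every stress at several doses and times, including millimolar peroxide and several hours in 0.05% versus 2% glucose. Give the controls the same medium changes.

Normalize bands to actin and enzyme activity to total protein, then divide treated by control. A reproducible rise in any reporter is a candidate. Confirm it by mutating that promoter's heat shock elements, which matters especially for HSP26 because Msn2 also drives it. A flat panel means only "not detected."

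Labs do not all see the same pattern, so let this pilot show what works in your isolate.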